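Reconstitution is meant to put copper and zinc back into the enzyme SOD1. It can also oxidise free cysteines, unnoticed by activity tests. The altered protein passes for the native form, and its failure to aggregate, possibly due to that oxidation, is credited to the metals.

PCR across a splice site should reveal the transcripts present. Yet long and short products can exchange strands, forming hybrids that masquerade as further transcripts. By different mechanisms, both preparations create forms that look original.

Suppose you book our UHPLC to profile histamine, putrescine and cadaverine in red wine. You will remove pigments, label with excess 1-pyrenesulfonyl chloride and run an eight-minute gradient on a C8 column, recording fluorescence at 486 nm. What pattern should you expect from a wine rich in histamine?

Your sample also undergoes a reaction before anything is identified, so some of its apparent variety may be manufactured. Histamine, like SOD1, has more than one reactive site, and its derivatives, like the hybrids, could pose as additional constituents. We would suspect spurious unknowns and an inflated cadaverine value.

On C18, fully labelled histamine can produce three widely spaced excimer-fluorescent peaks with one doubly labelled mass, while linear polyamines produce one each. The last runs just behind cadaverine. A fast C8 separation may merge or reorder them, so establish the pattern with each amine alone and a reagent blank. Keep every histamine peak that grows with concentration, slow the gradient until resolution from cadaverine is at least 1.5, and sum those areas in both calibrants and wines.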